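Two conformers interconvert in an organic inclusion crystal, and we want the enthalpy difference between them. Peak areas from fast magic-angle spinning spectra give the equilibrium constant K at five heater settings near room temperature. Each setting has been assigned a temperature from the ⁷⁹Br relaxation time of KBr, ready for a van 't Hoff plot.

Since ΔH ≈ RT²ΔlnK/ΔT, overstating ΔT by half removes a third of ΔH. Spinning adds heat, and the resulting offset can vary, so matching heater steps proves nothing. T1 moves only 0.5% per kelvin, so a 5% error means 10 K.

We therefore also need KBr's drift-corrected shift, giving ΔT = −Δδ/0.025, and an independent reading under identical conditions. Neat methanol's peak separation d, also in ppm, gives T = 409.0 − 36.54d − 21.85d² over 180–330 K. Adopt methanol if either KBr span agrees within 1–2 K; otherwise quote ΔH on each scale. Discrepancies vary between laboratories, so measure yours.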